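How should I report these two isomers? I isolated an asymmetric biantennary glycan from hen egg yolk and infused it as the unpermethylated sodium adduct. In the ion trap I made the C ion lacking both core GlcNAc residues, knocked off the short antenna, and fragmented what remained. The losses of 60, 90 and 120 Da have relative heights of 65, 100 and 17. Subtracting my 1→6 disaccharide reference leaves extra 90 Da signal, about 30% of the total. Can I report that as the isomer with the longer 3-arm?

No, because a pure glycan with a longer 6-arm is expected to leave just that remainder. Your disaccharide was never branched, so its three losses should be near 5:3.5:1. When a 1→6-linked ion is made by cutting the 3-arm from a 3,6-branched mannose in the last step, they are nearer 4:6:1. Subtracting the first pattern from the second creates a false 1→3 component.

Divide your 90 Da loss by your 60 Da loss instead. You get about 1.5, which fits 1→6 for your route. A 1→3 assignment would need the 90 Da loss to be at least five times each of the other two.

To confirm, go back to the intact glycan, remove the short antenna first and take the core off last. The quotient should drop to about 0.7. Suspect a mixture if it stays above roughly 0.9 without reaching fivefold dominance.

If it drops as expected, report a longer 6-arm, adding that the tolerances cannot exclude a minor isomer. The reference values have narrow support, so check them with a known glycan on your trap.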